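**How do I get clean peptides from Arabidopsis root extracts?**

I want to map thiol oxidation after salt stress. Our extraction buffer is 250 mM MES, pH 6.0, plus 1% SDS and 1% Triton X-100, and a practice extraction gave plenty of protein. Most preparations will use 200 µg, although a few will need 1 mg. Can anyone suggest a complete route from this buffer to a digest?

**Best answer**

Try SP3, in which ethanol deposits protein on carboxylate magnetic beads, and load your extract at its existing pH. Capture of about 90% or more is a sensible starting expectation.

You may be told to neutralize first, or that SDS-coated protein will avoid negative beads, or that ethanol-tolerant proteins will stay dissolved. Such reasoning can overstate loss severalfold. Your proteins are denatured, and the likely picture is that ethanol loosens their detergent coat and aggregates them while the strong buffer dampens repulsion. You can keep the acidity that protects your thiols.

1. Extract with 100 mM N-ethylmaleimide, which is compatible with the cleanup. Omit it for total-thiol controls. Shear the DNA, as it interferes with capture, and heat for 30 minutes at 55 °C.
2. To 200 µg in 200 µl, add 40 µl of a 50 µg/µl bead suspension. Mix for five minutes.
3. Pipette in 400 µl of absolute ethanol and shake for five minutes. After two minutes on the rack, remove and retain the supernatant.
4. Rinse twice in 80% ethanol.
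5. Resuspend in 50 mM HEPES, pH 7.7, and digest with Lys-C and trypsin, each at 1:100 enzyme to protein by mass. Combine the digest with a second elution.

For your 1 mg preparations, use 500 µl of extract, 5 mg of drained beads, 500 µl of ethanol and five washes.

Do a pilot, because the evidence for this buffer rests on albumin and mammalian material. Calculate the fraction lost as supernatant concentration times volume over input mass, using standards in the same detergent and ethanol mixture, or estimate it on a gel. If you lose much more than 10–20%, look first at the assay blank, ethanol percentage, bead quantity and DNA shearing. Quantify peptides separately, as recovering only about half the input after all the later steps is compatible with excellent binding.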